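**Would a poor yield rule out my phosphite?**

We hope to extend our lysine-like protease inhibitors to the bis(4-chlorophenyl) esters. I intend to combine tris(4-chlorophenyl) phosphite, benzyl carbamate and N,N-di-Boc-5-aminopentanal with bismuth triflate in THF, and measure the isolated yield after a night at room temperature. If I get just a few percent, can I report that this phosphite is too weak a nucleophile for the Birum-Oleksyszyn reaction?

**Best answer**

Before judging the new component, ask whether the familiar one survives the test. Yours relies on acid-labile protection in a flask containing a Lewis acid. When protection gives way within reach of an electrophile on the same chain, cyclisation can outrun the intended reaction, however good the other reagents are.

Mono-Boc aminopentanal cyclises, and your catalyst may generate it by removing one Boc. That mechanism is only a suggestion, but the second Boc does not rescue this aldehyde in Lewis acid-catalysed condensations, where it gives 5% or less. I would suspect the same with your phosphite, so you could discard a useful ester series for the wrong reason.

Test with 5-azidopentanal instead. Keep it on a small scale, shielded, undistilled and free of inorganic azide. Run a control with triphenyl phosphite and catalytic copper(II) triflate in dichloromethane for 16 hours, which should give about 60–70%. The chlorophenyl ester is an extrapolation, and catalyst and solvent must suit the phosphite, so screen small batches, including those conditions and boron trifluoride etherate in acetonitrile. Only failure across that screen, beside a good control, would point to your phosphite. If one works, free the amine with polymer-supported triphenylphosphine in wet THF for about 72 hours.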